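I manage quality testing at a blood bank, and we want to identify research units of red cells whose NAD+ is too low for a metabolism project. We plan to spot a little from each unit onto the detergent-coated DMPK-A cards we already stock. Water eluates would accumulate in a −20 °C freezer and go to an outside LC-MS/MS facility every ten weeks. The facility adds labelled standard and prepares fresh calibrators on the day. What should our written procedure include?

As drafted, your procedure could pass the very units you want to reject. Detergent-coated paper does not stop NAD+ from building up in a frozen water eluate. Allow for readings about half as high again, and for double or more with plain paper. The likely cause is enzyme activity that outlasts drying. The facility's standard and calibrators arrive too late to help, since they only measure what is in the tube by then.

Write these five requirements into the procedure.

1. Staff should spot onto guanidinium-coated DMPK-B cards, refrigerate them once dry and process them without delay. On the card the error runs downwards, and a month at 4 °C can cost roughly 20% even with this coating.
2. The labelled standard belongs in the elution water at your site. Immediately after elution, staff should mix one volume of eluate with two of acetonitrile, and only then freeze it. This step matters most, particularly if you use up your existing cards. They should treat a red extract as a sign of eluted protein and possible enzyme activity.
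3. Cards and extracts each need their own stability test. Take several units, including depleted ones, and measure them at the start and after the longest permitted hold, including transport. The result, 100 × stored concentration / initial concentration, must be neither below 85% nor above 115%.
4. Results from the full card procedure must agree with those from liquid portions of the same units extracted at once. Concentrate this check around your acceptance threshold.
5. No unit should pass on an eluate already stored in water without matching validation. Sample it again or use a spare spot held under validated conditions, because a fixed correction is unreliable.

Little is known about how closely packed red cells follow whole blood here, and protection at −80 °C is unproven. Requirement 3 lets you test both.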